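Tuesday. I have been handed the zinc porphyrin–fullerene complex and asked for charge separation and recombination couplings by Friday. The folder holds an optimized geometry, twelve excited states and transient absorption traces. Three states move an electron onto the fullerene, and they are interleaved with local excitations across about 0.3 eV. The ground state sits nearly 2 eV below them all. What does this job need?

I am tempted to treat recombination by two-state fragment charge difference, but that gap multiplies any transition charge borrowed from neighboring states. Recombination couplings could come out 30- to 100-fold high, however clean the states look, while separation should move threefold at most, up or down.

So I will diagonalize the donor-minus-acceptor charge matrix for all thirteen states, ground included, and rotate the Hamiltonian into that basis. Rediagonalizing the neutral and charge-transfer blocks separately leaves my couplings between them. Other labs' findings vary, so I will test convergence with more states and compare rates with our traces.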